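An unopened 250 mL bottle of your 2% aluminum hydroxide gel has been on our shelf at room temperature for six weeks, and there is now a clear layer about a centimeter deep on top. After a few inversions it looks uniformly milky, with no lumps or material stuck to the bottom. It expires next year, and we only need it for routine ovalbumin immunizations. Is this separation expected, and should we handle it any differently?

Yes, this is expected, and the bottle is fine to use. Aluminum hydroxide gel is a suspension of fine particles that settle on standing, leaving clear liquid on top. Returning to a smooth, milky suspension after a few inversions is just what it should do.

Keep storing it at room temperature, within the range on the label. Never let it freeze, since that clumps the gel irreversibly. Once it is open, use sterile technique and mix well before every withdrawal so the concentration stays consistent.

If you don't already have an ovalbumin protocol, this is a typical preparation for mice:

1. Dissolve the ovalbumin in sterile saline. This is preferable to PBS because phosphate competes for binding to the gel. Use a low-endotoxin grade, particularly for allergy models.
2. Combine equal volumes of gel and antigen solution. A 2% gel contains about 10 mg/mL aluminum, so 100 µL of the mixture delivers about 0.5 mg. A common ovalbumin dose is 10 to 100 µg, with the route and volume set by your approved animal protocol.
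3. Mix gently for about 30 minutes at room temperature to allow adsorption, and use it the same day.
4. Resuspend just before filling each syringe and again between animals, since the gel settles in the barrel too.

When following a published dose, check whether "alum" means the mass of aluminum or of aluminum hydroxide, as they differ about threefold.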